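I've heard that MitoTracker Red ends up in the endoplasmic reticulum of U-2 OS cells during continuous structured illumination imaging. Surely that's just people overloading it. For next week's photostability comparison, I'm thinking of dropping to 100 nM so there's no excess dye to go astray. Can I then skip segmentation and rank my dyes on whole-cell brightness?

Turning down the concentration is what most people would reach for, but it doesn't earn me the shortcut. The dye does appear in the endoplasmic reticulum (ER) at 0.5 μM. Overloading could put it there from the outset, but it probably escapes from light-damaged mitochondria. If so, I might still have it at 100 nM, padding the whole-cell curve and giving it a false lead.

So I'll begin with one movie at the lower loading and my normal illumination. I'll plot whole-cell, mitochondrial and non-mitochondrial intensity without rescaling, then compare an unexposed field in that dish with frame one. Outside signal that climbs only where I imaged means light is driving it. If it's up in both places, I'll suspect time or loading. If it gains only relative to mitochondria, it may have been present all along, or bleaching may be hiding fresh leakage.

Whatever the cause, I need mean intensity inside mitochondria at every frame, for every dye. I'll try thresholding each frame automatically and look through the masks to make sure they hold on to dim mitochondria without picking up bright ER. That curve goes next to the whole-cell one. It mixes bleaching, leakage and swelling, so I'll call it usable signal. I'll note both the frames to a 20% drop and the fraction left at the end, as the dyes might only separate late.

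I'll score stray signal on its own, locating it with line profiles against an ER marker. Mitochondria can also swell with no visible leak, so I'll count frames until their full width at half maximum hits 125% of the starting width.

If the curves agree and outside signal stays low, whole-cell ranking will do at those settings. If they diverge, I'll rank on the mitochondrial curve. Segmentation stays in next week's plan.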